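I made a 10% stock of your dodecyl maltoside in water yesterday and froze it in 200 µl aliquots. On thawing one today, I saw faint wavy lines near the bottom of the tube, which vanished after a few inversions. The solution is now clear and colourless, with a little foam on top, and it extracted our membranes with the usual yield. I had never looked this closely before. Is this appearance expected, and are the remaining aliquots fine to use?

Yes, that is expected, and the remaining aliquots are fine to use. As the solution freezes, the ice excludes the detergent, leaving a concentrated, denser layer at the bottom after thawing. The wavy lines are refractive index differences as that layer mixes with the rest, which is why they vanished on inversion. A little foam is normal too.

Thaw each aliquot completely and invert gently until uniform before pipetting, so that you get a true 10%. A brief spin helps settle the foam. Keep the others tightly capped at -20 °C, where they should last for many months.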